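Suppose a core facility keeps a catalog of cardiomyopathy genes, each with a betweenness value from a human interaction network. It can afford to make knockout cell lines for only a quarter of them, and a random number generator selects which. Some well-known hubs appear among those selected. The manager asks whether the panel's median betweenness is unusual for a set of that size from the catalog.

Gene lists usually arise through biology, which favors certain functions and, with them, certain network positions. Testing such a list for disease-specific topology requires controls of matching functional composition. This panel, however, came from a random number generator and is being compared with its own source. Function played no part in selection, so uniform sampling is the correct null.

Draw 1,000 sets of the panel's size from the catalog and calculate each median betweenness. The fraction at least as extreme as the panel's median answers the manager's question.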